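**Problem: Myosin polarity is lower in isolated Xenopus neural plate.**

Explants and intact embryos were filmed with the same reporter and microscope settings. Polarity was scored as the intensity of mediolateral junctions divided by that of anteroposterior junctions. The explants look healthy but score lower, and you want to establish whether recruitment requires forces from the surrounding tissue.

**Possible cause:** Surrounding tissue may pull bright junctions into the mediolateral class, increasing the ratio with no additional myosin.

**Remedy:** Regress junction intensity on cos2θ and sin2θ, with an intercept, for every cell and frame, where θ is the angle from anteroposterior. The coefficients a and b give strength, √(a² + b²), and tilt, |½·atan2(−b, −a)|. Calculate both before averaging. Judge recruitment by strength and its rate of rise across specimens, and alignment by tilt.

**Caution:** Evidence varies between laboratories. Before blaming rotation, confirm that tilt differs while strength stays similar.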